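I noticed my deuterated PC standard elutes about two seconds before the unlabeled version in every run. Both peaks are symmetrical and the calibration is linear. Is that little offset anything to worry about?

No, that's a normal deuterium isotope effect. Deuterated compounds interact slightly less strongly with a reversed-phase column, so they often elute a little ahead of the unlabeled version, and the gap tends to grow with the number of deuteriums. A steady two seconds with symmetrical peaks and a linear calibration is no reason to change the method.

Just make sure the integration windows capture both peaks fully. The offset only matters if the two experience different ion suppression, which is unlikely when they largely overlap. If your matrix QCs are accurate, you've already covered that. If you've only calibrated in solvent, spike a known amount of the unlabeled PC into a few representative samples and subtract the endogenous level. With recovery around 85 to 115%, you can carry on as you are.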